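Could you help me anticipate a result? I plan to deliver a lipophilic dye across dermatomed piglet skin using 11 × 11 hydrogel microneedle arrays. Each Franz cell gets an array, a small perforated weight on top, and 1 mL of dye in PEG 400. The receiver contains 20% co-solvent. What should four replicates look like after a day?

They may disagree badly, because you are submerging something that is barely secured. A hold that looks adequate on the bench can give way once liquid surrounds it. Freshly made molybdenum disulfide coatings can float off filtration membranes in water, probably for want of close contact, and any later test then describes a partly bare support.

Your removable layer is the array. It needs the skin's water to swell, since PEG 400 barely swells it, so needles that escape early deliver nothing. Some cells may work while others read zero, making the dye look erratic and poorly permeable. I can't predict how many.

A loose weight is unreliable under liquid, so replace it. Put a 0.5 mm spacer ring around the array to allow swelling, press the needles in for 30 seconds, and lay a rigid open steel grid across the top. Clamp this between the chambers before adding dye. Afterwards, look for swollen, embedded needles, and record an imprint with unswollen needles and no delivery as failed retention.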